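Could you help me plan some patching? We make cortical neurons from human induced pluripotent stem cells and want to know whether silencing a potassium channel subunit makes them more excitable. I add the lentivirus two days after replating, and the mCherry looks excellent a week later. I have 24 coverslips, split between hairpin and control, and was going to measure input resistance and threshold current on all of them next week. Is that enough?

Use those coverslips to find your recording window first. Young neurons are still developing their currents, so a working knockdown can look inactive, and age-matched controls cannot supply the missing effect.

Sample both groups weekly until controls fire repetitively and their resting potential and input resistance level off. Fix that window, then interleave conditions from fresh preparations within it.

The suggested window for mouse cerebellar granule neurons is days 14–18, on thin evidence. Human neurons often take much longer, so arrange enough feeding and spare cultures to find your own plateau.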